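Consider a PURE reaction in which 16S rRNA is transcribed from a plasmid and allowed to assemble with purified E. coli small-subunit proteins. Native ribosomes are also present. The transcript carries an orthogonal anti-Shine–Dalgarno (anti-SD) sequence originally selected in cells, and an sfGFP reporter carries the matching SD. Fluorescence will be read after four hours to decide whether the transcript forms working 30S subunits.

Fluorescence sums translation by every ribosome that reads the reporter, including native ones. In PURE, their leak on orthogonal reporters differs between labs, from undetectable to about 10% of normal expression, so signal alone does not establish assembly.

First run the orthogonal reporter and a normal-SD reporter with native subunits at working concentration, alongside a no-30S blank, all in triplicate. If the orthogonal signal exceeds the blank, one option is to complement both the standard strong SD and the anti-SD, then retest. Adopt the pair that stays at background with native subunits and gives signal with matched ones.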